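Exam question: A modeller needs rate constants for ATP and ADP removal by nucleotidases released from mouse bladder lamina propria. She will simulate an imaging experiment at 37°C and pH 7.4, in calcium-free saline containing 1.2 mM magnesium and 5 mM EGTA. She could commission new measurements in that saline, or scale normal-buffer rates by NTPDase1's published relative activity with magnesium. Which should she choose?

Model answer: Scaling applies a single correction, borrowed from one enzyme, to successive reactions catalysed by several. That forces the rates to move together, although different catalysts can answer the same change in opposite ways.

Here a modest reduction in both constants could make the simulation retain ATP too long and clear ADP far too readily.

Under calcium chelation with magnesium present, this mixture can show faster ATP hydrolysis and no detectable ADP hydrolysis, and no common factor reproduces the resulting ADP buildup. Because the mechanism is unknown and reports conflict, she should commission measurements instead of assuming either pattern. Enzymes should be collected in normal buffer, then washed identically into normal or imaging saline. Separate hour-long reactions with 2 µM etheno-ATP and etheno-ADP will let her fit each constant independently.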